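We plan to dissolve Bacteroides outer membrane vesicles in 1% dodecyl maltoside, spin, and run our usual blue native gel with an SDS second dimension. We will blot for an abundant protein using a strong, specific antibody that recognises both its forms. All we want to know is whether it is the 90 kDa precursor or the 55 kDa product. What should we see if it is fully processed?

You are loading a whole dissolved membrane, and whatever dissolves alongside proteins can spoil their separation. Vesicle extracts can streak in the native direction, possibly through excess lipid, which hides the vertical alignments used to identify partners.

To mislead you, though, the streaking must affect the axis you read. Your answer lies in the height of the signal, set by polypeptide size in SDS. Expect signal at 55 kDa and none at 90 kDa, whether it forms a spot or a horizontal line. Load the clarified extract as planned and read its height against the SDS markers.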